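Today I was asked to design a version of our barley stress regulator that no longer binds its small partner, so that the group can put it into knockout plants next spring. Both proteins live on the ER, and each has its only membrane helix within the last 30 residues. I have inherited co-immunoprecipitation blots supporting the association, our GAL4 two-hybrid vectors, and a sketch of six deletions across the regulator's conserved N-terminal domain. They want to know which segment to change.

The plant experiment depends on the binding map, and the map depends on a starting pair that gives a signal. If I made the series from soluble domains, as is tempting with nuclear reporters, everything could be blank. In tail-anchored proteins, the anchor region may be the binding site or may line the partners up. Intact proteins can work selectively in ordinary GAL4 assays, so I will start there.

First I will check the predicted topology, making sure that each has a cytosolic body and no second helix. I will clone both through their own stop codons, removing nothing except a cleavable signal peptide if one turns up. Each gets an N-terminal GAL4 domain, once as bait and once as prey. Four companion constructs will end just ahead of the helix.

Next I will plate intact with intact, both mixed pairs, and short with short, in both orientations, scoring histidine and then adenine selection. My controls will be empty vectors, an unrelated ER tail-anchored protein and a close relative of the partner. I will blot for all the fusions.

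If the two short forms interact, I can map within the cytosolic domains. If only intact pairs work and the controls are clean, I will trim the regulator from its N-terminus, always retaining the anchor. Every fragment needs the controls again, because fragments can acquire new partners. The conserved domain may prove dispensable. If the unrelated protein scores, I will suspect stickiness, and if everything is blank, I will move to split-ubiquitin.

I cannot simply offer an anchor deletion as the nonbinding allele. It would also relocate the regulator and confound any phenotype. Evidence for anchor dependence covers few proteins, so I will check ours by co-localization and reciprocal co-immunoprecipitation in barley cells, using N-terminal tags on intact, anchorless and candidate mutant versions before anyone transforms plants.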